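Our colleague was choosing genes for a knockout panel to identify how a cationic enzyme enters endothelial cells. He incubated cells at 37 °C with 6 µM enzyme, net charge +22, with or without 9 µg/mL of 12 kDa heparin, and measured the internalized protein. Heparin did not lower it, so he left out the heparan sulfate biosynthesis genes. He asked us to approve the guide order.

Those genes should go back in. His reasoning requires heparin to reduce any heparan sulfate-dependent uptake, yet long chains overloaded with protein can increase it severalfold, probably by forming aggregates that are endocytosed.

His mixture contained 9/12 = 0.75 µM chains, or R = 8 enzymes per chain. Dividing heparin's 55 charges by 22 suggests room for only n = 2.5. A competition control needs R ≤ n/3, which means roughly 90 µg/mL or more.

This does not establish that aggregation occurred. Similar ratios can inhibit other cationic molecules, and labs report different outcomes. The essential repeat is therefore a series, such as 0, 3, 9, 30, 90 and 270 µg/mL.

He should also compare enzyme alone with unspun low-dose and high-dose mixtures by dynamic light scattering. An aggregate-driven rise should coincide with particles, disappear with a 20-sugar fragment, and become inhibition when treated and control cells are both held at 4 °C. Even then, the knockouts he omitted would be a direct test of dependence.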